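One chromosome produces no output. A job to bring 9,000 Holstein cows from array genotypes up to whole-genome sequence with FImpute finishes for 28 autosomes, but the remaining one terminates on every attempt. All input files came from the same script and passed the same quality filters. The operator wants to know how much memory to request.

Check variant spacing before adding memory. A few megabases rich in sequence variants and poor in array markers can bring down the chromosome despite passing filters. Count each per 1-Mb window and compare with the chromosome medians. Remove the most lopsided block from the reference, targets and map, reindex the markers, and resubmit. Odd density does not always cause failure, so the rerun is your test. Record the removed interval as untested. Screen the finished chromosomes too, and flag similar blocks, because their genotypes may be poor even though the run completed.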